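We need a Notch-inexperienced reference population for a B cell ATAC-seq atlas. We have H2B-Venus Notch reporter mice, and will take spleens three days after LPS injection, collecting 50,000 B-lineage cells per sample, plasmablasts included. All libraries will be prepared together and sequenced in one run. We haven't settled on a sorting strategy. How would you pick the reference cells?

Batch effects come to mind first, but you're processing everything together.

The difficulty lies in defining a group by something that never happened to it. A missing label can mean either never made or since lost, and if loss accompanies a particular cell state, selecting negatives selects that state. A Venus-low gate would probably enrich for differentiating cells, including Notch-experienced ones, and you'd attribute their chromatin to a lack of Notch.

Venus can't be read as a record that only division erodes. Among equally divided B cells, those with more CD138 are more often dim, for reasons not yet established. Even before stimulation, about half of marginal zone cells are dim despite high Hes1, and these appear primed to differentiate.

Separate follicular, marginal zone and CD138-positive cells first, and measure Hes1 and Dtx1 in bright and dim fractions of each. Low transcripts in plasma cells support shutdown, but can't show that signalling never occurred. Your closest option is the dimmer resting follicular cells from uninjected littermates, since that subset retains the reporter, but call them Notch-low rather than inexperienced, because even follicular cells receive a basal Notch signal. Confirm low targets, and compare them with bright resting follicular cells.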